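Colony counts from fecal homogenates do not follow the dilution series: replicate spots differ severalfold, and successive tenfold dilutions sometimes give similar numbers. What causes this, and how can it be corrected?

The likeliest cause is fecal particles traveling down the series. Bacteria cling to debris, so one fragment can inflate a spot or release its load several dilutions later. Carryover on pipette tips is a close second, and the two often occur together.

- To remove particles, homogenize a weighed pellet in 1 mL PBS with a steel bead for 1 to 2 minutes at 25 Hz. Let coarse debris settle for a fixed two minutes, or use a 70 µm strainer. Avoid hard spins, which pellet bacteria too.
- To prevent carryover, change tips at every dilution. Transfer 20 µL into 180 µL, discard the tip, and mix ten times with a fresh one set to at least 100 µL. Check that all multichannel tips fill evenly.
- To reduce counting error, plate triplicate 10 µL spots on well-dried agar and count those with roughly 10 to 50 colonies while they are still small. Crowded spots merge and give similar counts across dilutions, whereas two colonies versus six is ordinary chance.
- If the most concentrated spots grow poorly and the animals recently had antibiotics, suspect drug carryover. Pellet and wash the bacteria before diluting.

To tell these apart overnight, dilute one homogenate three ways: as usual, with fresh tips and thorough mixing, and with straining as well. Run a broth culture by your usual method alongside, and spot the diluent alone. If the broth also misbehaves, the problem is pipetting. If only straining helps, it is particles. Colonies from the diluent mean contamination, which also makes counts level off.

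You should see roughly tenfold steps, with countable replicates mostly within twofold. If spots remain erratic, use 100 µL into 900 µL in vortexed tubes and spread 100 µL on whole plates. Keep samples on ice and plate within a couple of hours, and treat earlier counts from series that did not scale as unreliable.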